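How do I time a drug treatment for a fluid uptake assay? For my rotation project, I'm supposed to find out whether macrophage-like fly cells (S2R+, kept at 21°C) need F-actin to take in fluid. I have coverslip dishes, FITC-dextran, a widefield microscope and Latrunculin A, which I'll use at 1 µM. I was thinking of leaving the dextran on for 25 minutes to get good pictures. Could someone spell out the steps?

The most useful change is to add dishes that see dextran for only 1 minute. Latrunculin hinders fluid release as well as uptake in these fast-recycling cells. Over a long incubation, the extra retention can conceal a drop in entry of more than half.

Give every dish 30 minutes of drug or vehicle. Add dextran at 1–2 mg/mL at minute 29 for the short set and at minute 5 for the long set, without changing the drug concentration. At minute 30, wash and fix. Because acid dims FITC, neutralize the endosomes before imaging; 30 mM ammonium chloride is workable. Include dishes labelled on ice for background.

For each duration, calculate (drug − background)/(vehicle − background). Keep both durations, since they can reveal different things. Jasplakinolide, for instance, barely affects early uptake in these cells but lowers later accumulation.

If the ratios match, your 25 minutes will do. If only the late one is low, look into retention or delayed drug action. If an early deficit fades, report entry from the short set and chase preloaded cells, with and without drug, to measure release.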